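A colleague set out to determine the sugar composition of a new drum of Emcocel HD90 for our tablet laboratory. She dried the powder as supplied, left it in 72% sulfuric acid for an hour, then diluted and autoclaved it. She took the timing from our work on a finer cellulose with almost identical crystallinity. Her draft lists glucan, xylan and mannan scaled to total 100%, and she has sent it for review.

Repeat the analysis on ball-milled, dried powder, swelling it for four hours at room temperature. This coarse, agglomerated grade can remain partly undissolved after one hour despite its ordinary crystallinity, which understates glucan. Expect more glucose with little change in xylose or mannose, but confirm that against one-hour tubes, because support for the timing is limited. Look for a pellet and express the polymers against weighed dry mass, since your scaling hides missing material. Several percent may remain unaccounted for, and the report should say so.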